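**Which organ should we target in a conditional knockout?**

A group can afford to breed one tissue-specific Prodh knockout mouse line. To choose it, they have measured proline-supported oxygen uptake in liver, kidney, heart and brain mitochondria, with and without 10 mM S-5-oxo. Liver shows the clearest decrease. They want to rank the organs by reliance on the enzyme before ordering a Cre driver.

Repeat the screen with tetrahydro-2-furoic acid (THFA) before ordering any mice. S-5-oxo at 10 mM suppresses proline respiration in liver while sparing it in kidney, even though kidney has active proline dehydrogenase. A ranking built on that compound could wrongly eliminate kidney. THFA inhibits in both organs.

Supply each preparation with 5 mM proline and 2 mM ADP, omitting glutamate, malate and succinate. Titrate THFA through 2, 5 and 10 mM at constant proline, because substrate competes with inhibitor. Look for a graded decline, then compare organs by the control rate minus the rate at 10 mM, per milligram of protein. Confirm inhibition with an enzyme assay in permeabilized mitochondria from each candidate.

Keep kidney on the shortlist if it responds to THFA, whatever S-5-oxo did. Expect small signals from heart and brain, which have little of this activity. Since the inhibitor contrast has been described by only one laboratory, verify it by testing equal doses side by side in your liver and kidney samples.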